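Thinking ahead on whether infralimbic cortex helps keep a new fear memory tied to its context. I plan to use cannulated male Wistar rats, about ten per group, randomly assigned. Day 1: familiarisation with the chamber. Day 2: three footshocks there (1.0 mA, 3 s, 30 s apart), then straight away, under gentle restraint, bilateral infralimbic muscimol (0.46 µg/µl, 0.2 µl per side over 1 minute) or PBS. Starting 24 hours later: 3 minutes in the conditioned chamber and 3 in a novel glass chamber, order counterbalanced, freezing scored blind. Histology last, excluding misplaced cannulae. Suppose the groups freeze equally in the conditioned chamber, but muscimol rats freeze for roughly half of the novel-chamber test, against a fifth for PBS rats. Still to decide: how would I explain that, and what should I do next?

Let's begin with what we score, which is immobility. Generalised fear produces it, but so could sedation or non-associative sensitisation. Sedation would require a small local muscimol dose to keep acting for at least 24 hours, whereas its effects normally last hours, so we can set that aside.

Sensitisation deserves more thought. Both groups receive the same shocks and restraint, so those alone cannot explain the gap. Muscimol would have to create or amplify a lasting fearfulness worth 30 percentage points of freezing, independently of context memory. That is possible, but less likely than a brief inactivation altering the memory being consolidated at that moment. If infralimbic activity were irrelevant, we would expect both groups near a fifth in the glass chamber.

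Our best explanation is therefore that infralimbic activity after learning helps keep the memory specific, and silencing it increases generalisation without detectably changing conditioned-chamber freezing. Next we should delay the infusion by about six hours, expecting the effect to vanish if it depends on early consolidation. We can also infuse unshocked rats, and rats shocked immediately on entry without familiarisation, which learn little about the context. Low novel-chamber freezing in both would confirm that the effect needs a learned memory.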